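A bacterial surfactant with one rhamnose sugar can give a faint mass spectrometry signal matching the version with two. Sugar released in the ion source probably attaches to intact molecules, so the analyst may list a product that the bacterium never supplied.

When transfer RNA is digested for analysis, some heavily modified uridines emerge partly as an unidentified heavier product, probably formed during cleavage. Counting only the expected nucleoside then underestimates them. In each case, the procedure appears to generate a form that was absent from the sample.

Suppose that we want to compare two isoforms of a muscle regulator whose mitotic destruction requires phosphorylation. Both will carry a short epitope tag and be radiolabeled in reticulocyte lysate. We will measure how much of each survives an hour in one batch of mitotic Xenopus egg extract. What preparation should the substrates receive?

Our substrates also pass through active surroundings that could change them before measurement.

| Role | Mass spectrometry | Degradation assay |
|---|---|---|
| Active step | Ionization or digestion | Translation among kinases |
| New form | Heavier molecule | Phosphorylated input |
| Risk | Miscounted compounds | Misjudged stability |

Reticulocyte kinases can start a protein toward a hyperphosphorylated state that resists destruction in mitotic extract. This is known for only one muscle factor, but it could make either isoform seem too stable.

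Counting every form is not enough here, because the added phosphates can change the protein's fate. For each isoform, keep an untreated portion and give another 30 minutes at 37°C with bead-bound alkaline phosphatase. Put all portions through desalting spin columns to clear beads and free label. Run them in parallel, and if treatment lowers the surviving fraction, base the isoform comparison on treated material.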